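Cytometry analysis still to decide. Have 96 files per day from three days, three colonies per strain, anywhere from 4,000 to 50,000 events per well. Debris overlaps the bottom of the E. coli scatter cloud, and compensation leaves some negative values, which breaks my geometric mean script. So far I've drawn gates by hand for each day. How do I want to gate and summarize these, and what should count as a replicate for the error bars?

Use one scripted gating procedure for all days, summarize each well by its median, and treat colonies as biological replicates grouped within days.

1. Gate on log forward and side scatter. Use buffer-only wells to locate debris, then keep the densest 50% or so of the cell cloud, for example with FlowCal. The same rule will follow small daily shifts. Avoid gating on the reporter, which discards dim cells.

2. Keep the negative values, which are normal after compensation. Medians handle them, whereas dropping or clipping them biases dim samples upward. Plot on a logicle or arcsinh scale, and report fractions and separate medians for bimodal wells.

3. Subtract that day's nonfluorescent control median, then scale to beads or a reference strain if you ran them.

4. Require about 1,000 gated events per well. Your 4,000 should suffice, and wells with more deserve no extra weight.

5. Average technical wells within each colony, then colonies within each day. Plot the three day means with their standard deviation (n = 3), showing colonies as faint points. Compare strains with day as a block, adding colony as a random effect if you reused the same clones.

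Finally, rerun with 30% and 80% gates. If a strain's result shifts appreciably, inspect it for debris or a difference in cell size.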